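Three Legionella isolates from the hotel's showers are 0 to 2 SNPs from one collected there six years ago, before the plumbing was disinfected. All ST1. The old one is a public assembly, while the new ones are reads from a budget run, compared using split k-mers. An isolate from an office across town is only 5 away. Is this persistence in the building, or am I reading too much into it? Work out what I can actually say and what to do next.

Persistence is plausible, but you can only say the isolates are closely related and consistent with it. Legionella evolves slowly and unrelated ST1 sites can be a few SNPs apart, as your office isolate suggests, so reseeding from the mains also fits.

Check depth and shared k-mer counts too. Near 20×, SKA2's default minimum count of 5 discards real k-mers and can hide most SNPs. If your reads are shallow, choose --min-count with ska cov (about 3 at 20×) and rebuild. Then map everything to the ST1 Paris reference, using the old isolate's reads if available, and mask recombination with Gubbins. Resequence anything below about 30× if the distances disagree.

Then add more local ST1 genomes. A supported hotel-only clade containing old and new isolates favours persistence, while intermingling leaves the source unresolved. Either way, tell the hotel's water safety lead now, since positive showers need action.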